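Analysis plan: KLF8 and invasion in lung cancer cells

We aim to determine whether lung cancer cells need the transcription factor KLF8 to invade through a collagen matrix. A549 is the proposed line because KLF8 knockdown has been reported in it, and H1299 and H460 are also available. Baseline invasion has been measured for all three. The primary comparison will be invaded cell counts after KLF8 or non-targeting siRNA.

**Starting condition.** No line will be transfected until expression is demonstrated. Despite the published knockdown, KLF8 mRNA is nearly absent from untreated A549 in public RNA-seq, so siRNA there is unlikely to be informative.

**Line selection.** We will verify this, and assess the alternatives, using untreated or vehicle controls from several unrelated studies. Doubtful cell identities will be flagged. Abundance will be 1,000,000 × KLF8 / protein-coding total, compared with TBP by order of magnitude. Lines consistently below one part per million, with TBP well detected, will be provisionally excluded.

**Local confirmation.** Stocks will undergo intron-spanning qPCR with positive, no-reverse-transcriptase and no-template controls. We will report raw Cts and 2^−(Ct KLF8 − Ct TBP), because fold changes hide weak baselines. Ratios around 1/32 or lower, or Cts in the mid-thirties, will count as warnings. Protein will be checked with a validated antibody. Convincing local expression will reverse an exclusion.

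**Interpretation.** A requirement for KLF8 will be claimed only with protein loss, agreement between siRNAs and rescue. If no line qualifies, overexpression against empty vector will test only whether KLF8 can promote invasion.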